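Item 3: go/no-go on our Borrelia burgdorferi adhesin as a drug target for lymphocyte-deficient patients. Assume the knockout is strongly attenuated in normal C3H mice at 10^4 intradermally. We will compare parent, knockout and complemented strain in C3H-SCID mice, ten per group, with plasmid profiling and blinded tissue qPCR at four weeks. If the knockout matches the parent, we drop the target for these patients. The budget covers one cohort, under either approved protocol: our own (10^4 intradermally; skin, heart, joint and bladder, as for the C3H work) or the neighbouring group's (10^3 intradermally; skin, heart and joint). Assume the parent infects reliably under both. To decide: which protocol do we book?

The costly outcome is a knockout that matches the parent, because that ends the programme for these patients. The protocol should therefore make a match as trustworthy as possible.

Our own has the appeal of changing only the host. Rescue at 10^4 would suggest that lymphocytes account for the attenuation seen in normal C3H mice. But would it show that the adhesin is dispensable without them? A tick is generally thought to deliver something nearer hundreds of spirochaetes than ten thousand, and an adhesin could also help those few establish themselves against innate defences that SCID mice retain.

Suppose the parent needs about a hundred organisms to infect half the animals and the knockout needs thirty times more. At 10^4, both would infect most mice. At 10^3, the parent would still infect nearly all, while the knockout would infect a minority. Those figures are illustrative, but they show how surplus inoculum can conceal a large defect.

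Would qPCR recover the difference anyway? Not reliably. With doubling times of around half a day, a thirtyfold shortfall can be made up within days. After four weeks without antibodies, both strains could have reached similar tissue ceilings.

The usual danger of a lower dose is patchy infection in the controls, which the stated reliability of the parent rules out. Complementation and plasmid profiling cover unrelated genetic defects. Losing the bladder sacrifices one site, but skin, heart and joint still sample dissemination and the major sites of disease. We also lose the dose-matched comparison with normal mice, although this decision rests on knockout against parent within the SCID cohort.

Ten mice per group can distinguish near-universal infection from infection of a small minority. A modest defect could still escape at 10^3, but a match there is a much sounder reason to stop, while a complemented defect would keep the target alive without yet proving that inhibition treats established infection.

Book the neighbouring group's protocol at 10^3.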